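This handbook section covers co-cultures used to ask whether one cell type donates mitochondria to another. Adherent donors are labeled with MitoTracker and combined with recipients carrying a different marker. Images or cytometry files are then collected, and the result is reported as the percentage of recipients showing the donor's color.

A same-day experiment can overstate donation by counting recipients that merely absorbed escaped dye.

1. Label one day early, because donors release dye long after rinsing.
2. Wash with PBS, then five times with medium, to clear extracellular stain.
3. **Give attached donors about 24 hours in dye-free medium, overnight at minimum,** so excess dye leaves before recipients arrive.
4. Harvest and wash the pellet twice to prevent carryover.
5. Always test recipients with filtered medium conditioned by these donors for the assay's length, because this interval is not widely validated.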